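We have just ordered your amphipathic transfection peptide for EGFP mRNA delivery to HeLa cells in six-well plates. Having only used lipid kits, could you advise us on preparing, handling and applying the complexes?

Start with 1 µg of mRNA per well and HeLa cells at 70 to 80% confluence, seeded at about 250,000 the previous day. At 2 µg, fresh complexes can damage membranes. These are general starting conditions, so follow the product sheet where it differs.

Dissolve the peptide in RNase-free water and freeze single-use aliquots. Dilute peptide and mRNA separately to equal volumes of 50 to 100 µL in water or 5% glucose. Unlike with lipid kits, avoid forming complexes in Opti-MEM or PBS, because salt encourages aggregation. Pipette the mRNA into the peptide, mix promptly and leave for 20 to 30 minutes at room temperature. Initially, compare peptide-to-RNA charge ratios of about 2, 4 and 6.

Rinse the cells, add 2 mL of serum-free medium, then add the complexes dropwise and rock the plate. After four hours, replace with 2 mL of complete medium. EGFP often appears by six hours and is best measured at about 24. Include untreated cells and your usual lipid as controls.

If cells round up or detach, reduce the peptide or shorten the exposure. If they look healthy but dim, raise the ratio, then the dose.

Use low-binding tubes and keep the interval between mixing and dosing consistent. Begin with fresh complexes. If the dose you need proves toxic, try storing them ready mixed at 4 °C for about a month, which can make WRAP5 complexes gentler while they still express well. Other peptides may differ, so compare stored and fresh complexes side by side for activity and toxicity before relying on them.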